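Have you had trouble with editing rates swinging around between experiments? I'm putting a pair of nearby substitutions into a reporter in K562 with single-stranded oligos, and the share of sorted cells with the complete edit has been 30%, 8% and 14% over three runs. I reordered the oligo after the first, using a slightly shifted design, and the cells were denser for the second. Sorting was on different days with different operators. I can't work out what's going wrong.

Swings like this are common. My first suspect is the shifted oligo, since both lower runs used it and position affects whether both substitutions get incorporated. Density could explain the further dip to 8%, as editing favours dividing cells. Gating comes third.

- Compare both oligos on the same day in triplicate, reordering the original if necessary.
- Test each in cells kept at 0.3 to 0.5 million per ml and in a denser culture.
- Use one operator, fixed gates, a mock control and the same time after transfection.

First, though, reanalyse your existing data. More single edits with the new oligo point to design, while looser gates and more unedited cells point to sorting. If the original wins, go back to it, and if percentages rest on few clones, sequence the sorted pools instead.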